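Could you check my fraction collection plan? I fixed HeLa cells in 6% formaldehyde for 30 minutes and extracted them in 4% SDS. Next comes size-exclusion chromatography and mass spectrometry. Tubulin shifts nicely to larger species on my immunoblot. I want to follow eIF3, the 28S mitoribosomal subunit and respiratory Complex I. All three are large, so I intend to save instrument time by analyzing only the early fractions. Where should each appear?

Keep the late fractions too. Expect eIF3 early, but expect the 28S proteins and most Complex I proteins late, as monomers of typically tens of kilodaltons.

SDS releases every subunit that is not covalently attached. Even heavy fixation can leave complexes in or facing the mitochondrial matrix with too few links, and your tubulin blot speaks only for the cytosol.

Before committing instrument time, blot a formaldehyde titration for a 28S protein and a Complex I subunit. Keep extracts at or below 37 °C, separate in 0.2% SDS on a column calibrated in that buffer, and reverse crosslinks at 95 °C only afterward.

Divide each peak's apparent mass by its monomer mass. Values near one across a complex suggest dissociation, even if its subunits co-elute. Run a native extract too, and use those data for anything that holds together only there.

The matrix prediction rests on limited evidence, and insufficient crosslinking is an inferred cause, so let your own controls decide which fractions matter.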